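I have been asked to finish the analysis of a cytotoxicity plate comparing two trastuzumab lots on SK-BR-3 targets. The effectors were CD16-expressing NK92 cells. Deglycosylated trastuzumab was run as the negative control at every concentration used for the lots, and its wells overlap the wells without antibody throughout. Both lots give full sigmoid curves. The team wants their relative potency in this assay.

Can I accept this control as negative? I would hesitate with primary CD56+ cells, which are sensitive enough to kill through a deglycosylated antibody that looks inert on a cell line. But my effectors are NK92 cells, the question concerns only this assay, and the control sits at baseline at every dose. It is a valid negative here.

I will subtract background as usual, fit four-parameter logistic curves, confirm that their slopes and plateaus agree, and report the reference lot's EC50 divided by the test lot's EC50.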